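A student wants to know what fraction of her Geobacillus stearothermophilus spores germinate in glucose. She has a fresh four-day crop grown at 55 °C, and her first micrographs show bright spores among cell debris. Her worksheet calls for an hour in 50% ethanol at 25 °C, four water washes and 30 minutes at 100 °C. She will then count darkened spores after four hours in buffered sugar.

A spore darkens in this assay only if preparation has left it responsive. Ignoring background, the germinated fraction is therefore p = r × g, where r is the responsive fraction and g is the share of those that glucose triggers.

Ethanol alone raises r, as does heat alone. Ethanol followed by boiling drives r near zero despite washing, leaving p at 5% or less however good the sugar is.

To learn about g, she must use just one treatment. She should keep the ethanol and four washes, and omit the heating.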